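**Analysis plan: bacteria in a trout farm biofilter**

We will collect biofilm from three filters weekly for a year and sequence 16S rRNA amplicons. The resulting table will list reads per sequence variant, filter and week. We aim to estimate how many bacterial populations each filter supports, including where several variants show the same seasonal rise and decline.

Correlations within each filter, in counts and proportions, will only flag pairs. On the human tongue, certain variants from different families are almost perfectly synchronized. Whether biofilters share this behavior is not established, but if so, merging by trajectory would hide populations.

Flagged sequences will be classified with SILVA, then compared by BLAST, over their full length, with whole genomes of those taxa and their neighbors. Pairs fitting different taxa will stay separate when cross-matches fall far short of the roughly 99% typical between copies, as with values below 90%. Pairs found in one genome will be joined provisionally if reads hold near its copy ratio and neither is abundant alone. Otherwise, both will be retained. Close pairs lacking a shared genome or sequenced relatives will be tallied both ways.

The farm manager asks, "What makes different bacteria keep time, and would the answer change your plan?" They might occupy the same tiny habitat or interact closely, but both are conjectures. Two organisms count as two under either explanation, so we will check genomes before every merge.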